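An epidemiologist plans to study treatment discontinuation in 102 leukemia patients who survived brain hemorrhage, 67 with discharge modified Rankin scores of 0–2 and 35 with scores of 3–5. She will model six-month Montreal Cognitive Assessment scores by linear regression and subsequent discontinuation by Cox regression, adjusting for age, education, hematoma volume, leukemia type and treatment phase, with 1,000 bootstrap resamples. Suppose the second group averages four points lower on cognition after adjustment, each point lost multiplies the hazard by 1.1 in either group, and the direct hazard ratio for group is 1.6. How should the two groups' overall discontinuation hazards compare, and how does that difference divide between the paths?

I'll start with the path through cognition. Four points lost, each multiplying the hazard by 1.1, give 1.1 to the fourth power, or about 1.46. The per-point effect is the same in both groups, so there is no interaction to allocate, and I can multiply this by the direct ratio of 1.6.

Could splitting the Rankin scale have created that mediation? Grouping discards detail, and cognition could pick up some of the leftover variation in disability within each group, inflating its coefficient. To explain the path away, though, that leftover variation would have to account for nearly all of a 10% hazard increase per cognitive point, and nothing given suggests so strong an effect. The split at 0–2 versus 3–5 is the conventional boundary between independence and dependence, and the question concerns exactly these groups. Another cut-off would give different numbers because it asks about a different contrast. Adjusting for the full Rankin grade is a reasonable sensitivity check, but I see no reason to change the calculation.

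I also wonder about multiplying Cox ratios when discontinuation may be common. As the patients with poorer cognition stop first, the remaining groups change, so the population hazard ratio can drift below the product over time. With a moderate per-point effect and a spread of a few points, I would expect modest attenuation. That makes the decomposition approximate without overturning it.

So I expect the Rankin 3–5 group to have about 2.3 times the adjusted discontinuation hazard of the 0–2 group, made up of 1.6 directly and 1.46 through cognition. On the log hazard scale, those contribute 0.47 and 0.38 to a total of 0.85, so about 55% is direct and 45% runs through cognition. I would name that scale when reporting the percentages, since they divide a hazard ratio and do not count patients who stop.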